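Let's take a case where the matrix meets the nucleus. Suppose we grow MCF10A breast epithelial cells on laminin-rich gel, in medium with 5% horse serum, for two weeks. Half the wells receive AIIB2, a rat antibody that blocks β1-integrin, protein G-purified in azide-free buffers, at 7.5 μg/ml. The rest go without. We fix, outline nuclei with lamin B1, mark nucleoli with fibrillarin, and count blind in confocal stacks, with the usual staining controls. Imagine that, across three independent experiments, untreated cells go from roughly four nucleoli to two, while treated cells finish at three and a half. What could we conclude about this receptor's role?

If I imagine this conclusion turning out wrong despite clean staining controls, the first place I look is the comparison itself. Treated wells receive both integrin blockade and two weeks of rat immunoglobulin, while the others receive neither. Could immunoglobulin alone keep nucleolar number high? It would have to prevent about three quarters of the normal decline. Yet 7.5 μg/ml is small beside the horse immunoglobulin already supplied by 5% serum, roughly several hundred μg/ml, and these epithelial cells lack the classical activating Fc receptors of immune cells. Purification in azide-free buffers also removes the obvious sources of carry-over. An isotype-matched rat antibody would be a tidy addition, but I would expect it to behave like no treatment.

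Next I ask whether I could be reading too much into a real effect. Cells on laminin-rich gel use β1-integrin to survive, polarise and form acini, and nucleolar number varies with cell cycle and differentiation. Blocking the receptor could therefore leave smaller, poorly organised structures whose nucleoli never consolidate. That is quite plausible, but it is a route by which the receptor matters, so it limits only a claim of direct signalling to the nucleolus. A more misleading version would be counting fragmented fibrillarin in dying cells. Such cells would need to make up a substantial share of those scored, and the lamin B1 outline should expose collapsed or fragmented nuclei, so I doubt they explain the difference.

I would conclude that β1-integrin function is needed for most of the fall in nucleolar number under these conditions. Assuming the same starting point, blockade cuts the decline from about two nucleoli per nucleus to about half of one. That supports a role for matrix adhesion in nucleolar reorganisation, while leaving open whether it acts through mechanical coupling, signalling or acinar maturation, and whether the nucleoli are lost by fusion.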